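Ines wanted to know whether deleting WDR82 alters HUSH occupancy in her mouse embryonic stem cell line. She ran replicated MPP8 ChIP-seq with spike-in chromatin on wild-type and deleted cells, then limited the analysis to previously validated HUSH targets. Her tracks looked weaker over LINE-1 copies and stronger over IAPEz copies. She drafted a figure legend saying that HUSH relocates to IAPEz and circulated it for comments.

The legend claims more than MPP8 can show. That protein also binds TRIM28-occupied LTR elements without HUSH, so it can increase at a real target such as IAPEz while the complex departs. Spike-ins and a validated list do not reveal which complex carries it. Ines should profile TASOR, the defining subunit, in both genotypes and compare log2(deleted/wild type) for each protein at sites with and without TRIM28. Falling TASOR with rising MPP8 means HUSH loss plus independent MPP8 binding. For now, the legend should name only MPP8.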